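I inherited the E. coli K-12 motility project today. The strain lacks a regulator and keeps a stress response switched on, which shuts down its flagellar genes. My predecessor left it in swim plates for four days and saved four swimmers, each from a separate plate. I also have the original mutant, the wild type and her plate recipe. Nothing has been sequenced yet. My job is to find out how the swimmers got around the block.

A few days in soft agar can select mutations even in cells that already swim well. My four isolates could therefore all carry changes in one gene that simply speeds spreading, and comparison with their parent would make it look like the answer.

So I need wild type with the same history. I'll run separate colonies for four days under her exact conditions and purify their edges, however normal they look. Two of those, the four swimmers and both parents make eight genomes.

After removing parental variants and checking for large deletions, I'll mark any gene altered in both backgrounds as a probable plate adaptation, even if the substitutions differ. Then I'll arrange the swimmers' other changes by operon and pathway. With a response stuck on, I expect broken activators, perhaps a different one in each isolate.

I have little evidence on how often plate adaptation occurs in this strain. I'll blot for flagellin and rebuild both kinds of mutation, singly and together, in the original mutant before calling anything a suppressor.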